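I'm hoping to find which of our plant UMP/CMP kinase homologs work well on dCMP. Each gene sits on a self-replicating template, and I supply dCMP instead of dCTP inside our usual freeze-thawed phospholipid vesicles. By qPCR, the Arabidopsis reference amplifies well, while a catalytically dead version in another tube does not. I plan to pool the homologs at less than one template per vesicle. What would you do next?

First find out whether the dead version stays silent beside working vesicles. Phosphorylated products may leak and support its replication. Neither their charge nor sparse DNA loading guarantees against that.

Start with a less permeable membrane containing 30 mol% cholesterol, 35% DOPC, 25.2% DOPE, 8.4% DOPG and 1.4% cardiolipin. Run your present membrane alongside it, in replicate, because this recipe rests on a different kinase and is unlikely to stop all sharing.

For each membrane, load reference and dead templates into separate batches. Finish all thawing, add DNase outside, and incubate each batch alone and in a 1:1 blend. Specific qPCR gives each template's gain as E^(Ct_start − Ct_end), where E is the fold increase per cycle. If the dead template gains more in the blend, its neighbors are feeding it.

Keep the membrane with the best reference-to-dead gain ratio in the blend and a workable DNA yield. Should heavy feeding persist, dilute or trap escaped product and test again. Finally, check premixed templates, reduce DNA loading if enrichment falls, and take your homologs through several rounds.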